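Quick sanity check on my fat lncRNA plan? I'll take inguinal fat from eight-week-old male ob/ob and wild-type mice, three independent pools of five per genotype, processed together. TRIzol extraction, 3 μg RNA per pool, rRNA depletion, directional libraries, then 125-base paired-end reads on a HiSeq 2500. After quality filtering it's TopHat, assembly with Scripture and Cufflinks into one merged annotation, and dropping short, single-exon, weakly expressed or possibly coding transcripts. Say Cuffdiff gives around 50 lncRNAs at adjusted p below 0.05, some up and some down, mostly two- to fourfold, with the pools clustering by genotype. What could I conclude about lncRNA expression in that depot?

Library preparation and assembly do measure some transcripts better than others, but to create a false difference, that bias would have to track genotype. Your samples are processed together and counted against one merged annotation, so each transcript's bias largely cancels in the comparison. Three independent pools per genotype give you real replication, and two- to fourfold changes in both directions, with clustering by genotype, fit a biological difference. You could conclude that inguinal fat from eight-week-old ob/ob males has an altered lncRNA profile, with about 50 of the lncRNAs passing your filters expressed at higher or lower levels than in wild-type mice.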